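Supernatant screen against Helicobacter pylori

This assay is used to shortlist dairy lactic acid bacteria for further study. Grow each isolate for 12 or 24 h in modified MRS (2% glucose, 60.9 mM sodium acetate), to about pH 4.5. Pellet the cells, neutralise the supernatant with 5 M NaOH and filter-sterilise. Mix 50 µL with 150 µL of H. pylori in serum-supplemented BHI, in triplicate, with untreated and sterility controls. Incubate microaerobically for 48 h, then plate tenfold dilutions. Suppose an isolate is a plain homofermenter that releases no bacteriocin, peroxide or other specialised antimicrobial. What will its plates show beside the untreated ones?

Your treated wells differ from the untreated ones in containing a quarter volume of spent MRS, and neutralisation leaves its lactate and acetate behind as sodium salts. Complete fermentation of 2% glucose could give about 220 mM lactate, but a culture at pH 4.5 has probably made roughly 60 to 120 mM. After fourfold dilution, H. pylori therefore sees roughly 15 to 30 mM lactate and 15 mM acetate.

Could those salts pass for a secreted inhibitor? Weak-acid toxicity depends mainly on the undissociated form, and near pH 7 that amounts to only about 0.02 mM lactic acid and 0.1 mM acetic acid. Strong killing would be expected nearer millimolar levels. The extra osmotic load is modest beside that of BHI, and H. pylori can use lactate as a substrate. A small growth effect is possible, but a loss of a log or more is unlikely.

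The supernatant may also dilute the BHI and serum relative to your untreated wells. However, three quarters of a rich medium remains, and MRS brings peptides of its own, so this should make little difference across tenfold dilutions.

You should expect the plain homofermenter to give plentiful H. pylori colonies, countable at about the same dilution as the untreated control, and so to score as negative. If an isolate gives a borderline reduction, compare it with uninoculated MRS matched for lactate and pH before shortlisting it.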